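An electron microscopist would naturally assume that a support film, once blocked, stays blocked. Yet film treated on ice can catch microtubules after warming, possibly because fresh sites appear. They then seem attached to neighbouring specimens. A second, warm block with serum reduces this background.

A chromatographer similarly expects everything injected to come out. Some acidic peptide nevertheless stays behind and contaminates the next run, an effect lessened by adding protamine, possibly through pairing of charges. Both workers have overlooked how much their apparatus can take from solution.

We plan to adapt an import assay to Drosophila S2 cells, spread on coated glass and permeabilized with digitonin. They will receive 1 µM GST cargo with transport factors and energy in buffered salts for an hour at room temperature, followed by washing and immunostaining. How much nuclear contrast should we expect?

Here the overlooked surface belongs to the specimen. In human cells, cytoplasmic remnants can hold cargo as the film holds microtubules. Fly cells may do so too, giving less contrast than their import warrants and appearing unsuitable for the assay.

Neither parallel identifies the right additive, because neither has a nuclear envelope to preserve. In human cells, 0.01% Triton X-100 can curb sticking slightly better than 1% BSA while permitting import and keeping antibodies out of nuclei. For S2 cells this needs testing. Compare both with unsupplemented mix, and probe integrity with a cargo-sized dextran and an antibody to a fly intranuclear protein, omitting staining detergent. Include 0.25% Triton as the leaky control. Keep 0.01% if it gives the cleanest cytoplasm with sealed nuclei; if they leak, reduce it or use 1% BSA.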